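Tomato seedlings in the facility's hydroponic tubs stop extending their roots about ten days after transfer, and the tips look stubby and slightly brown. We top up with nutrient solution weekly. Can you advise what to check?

Check aeration and solution temperature first, because oxygen shortage is my best bet. Aim for dissolved oxygen above 6 mg/L at 18 to 22°C, adding air stones if needed.

Topping up alone also lets pH drift and salts accumulate. Replace the solution weekly, hold pH at 5.5 to 6.2 and EC around 1 to 1.5 mS/cm, and use water between changes. Confirm that the recipe includes calcium and boron, since lacking either gives stubby brown tips, and keep ammonium below a tenth of total nitrogen.

Soft roots whose outer layer slips off suggest Pythium, in which case discard the plants and disinfect everything. If they are firm, give one tub extra air and another fresh solution. New white growth within five days points to the fix.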